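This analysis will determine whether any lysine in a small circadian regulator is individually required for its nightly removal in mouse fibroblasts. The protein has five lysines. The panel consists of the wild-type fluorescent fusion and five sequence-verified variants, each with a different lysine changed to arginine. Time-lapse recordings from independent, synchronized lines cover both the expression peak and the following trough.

Each variant will be compared directly with wild type. Concealment of a stabilizing change by other substitutions is a concern when a construct carries several, but every variant here carries one, so no additional constructs are needed for this question.

We will report peak abundance and the fraction of cells still fluorescent at the trough, treating lines as replicates. Consistent retention will identify a lysine as necessary for timely removal. Normal accumulation followed by normal loss will mean that the residue is individually dispensable, although it could still act redundantly with another.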